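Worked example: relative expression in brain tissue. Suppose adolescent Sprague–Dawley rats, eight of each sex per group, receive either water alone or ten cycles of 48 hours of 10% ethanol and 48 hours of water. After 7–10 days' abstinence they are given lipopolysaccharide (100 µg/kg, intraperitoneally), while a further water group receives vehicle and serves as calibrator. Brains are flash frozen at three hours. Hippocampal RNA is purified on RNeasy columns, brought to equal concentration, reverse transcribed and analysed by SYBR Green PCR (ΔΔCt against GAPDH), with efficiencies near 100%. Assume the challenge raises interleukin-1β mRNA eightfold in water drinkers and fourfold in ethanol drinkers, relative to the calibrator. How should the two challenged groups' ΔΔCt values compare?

GAPDH is the only reference gene, so any treatment effect on it passes directly into ΔΔCt. Inflammation can increase glycolytic gene expression in activated immune cells, which makes it worth asking how far GAPDH could move here.

Both challenged groups receive the same lipopolysaccharide dose, so a shared shift cancels when they are compared. To erase or create a twofold difference, GAPDH would itself have to differ twofold according to drinking history. That is implausible in bulk hippocampus three hours after a modest peripheral dose and at least a week after the last ethanol. Most of its GAPDH mRNA comes from neurons and astrocytes, with the most responsive cells, such as microglia, contributing only a small share. A difference of, say, 10% would move the result by only about 0.14 cycle. With equal RNA inputs, the raw GAPDH Ct values will also document its stability, and the ordinary calculation can proceed.

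For each sample, ΔCt is the interleukin-1β Ct minus the GAPDH Ct. Subtracting the calibrator group's mean ΔCt gives ΔΔCt. At 100% efficiency the product doubles each cycle, so relative expression is 2^(−ΔΔCt), and ΔΔCt = −log2(fold change).

The calibrator has a mean ΔΔCt of 0 by definition. Challenged water drinkers have ΔΔCt = −log2(8) = −3, and challenged ethanol drinkers have ΔΔCt = −log2(4) = −2. Both values are negative because a more abundant transcript crosses the threshold earlier.

The ethanol group's ΔΔCt is therefore one cycle higher, at −2 against −3, corresponding to half as much interleukin-1β mRNA as in the challenged water group.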